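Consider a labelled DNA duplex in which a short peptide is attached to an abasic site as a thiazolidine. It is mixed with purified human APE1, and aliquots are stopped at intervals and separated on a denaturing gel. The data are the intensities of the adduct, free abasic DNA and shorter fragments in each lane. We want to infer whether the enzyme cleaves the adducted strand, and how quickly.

The natural first move is to add more enzyme in standard buffer. To see why that fails, let F be the fraction of adduct remaining. It disappears by incision and by reversion, so within one kinetic phase, ln F = −(k_cut + k_rev)t + constant.

With enzyme E in excess, k_cut ≈ k_max × E/(K + E), where K is the half-saturating concentration. Enzyme can therefore only bring the rate up to a ceiling. Buffer is the stronger lever: at pH 7.5 and 10 mM MgCl2, even micromolar APE1 achieves little. At pH 6.8 and 0.1 mM MgCl2, a slow reaction saturates around 20 nM, with magnesium making most of the difference.

It follows that you should titrate in both buffers, allowing for stock EDTA, and lengthen incubation at the plateau before declaring resistance. Plot ln F against time, fitting distinct phases separately. The slope is −k, the half-life is 0.693/k, and an enzyme-free reaction estimates k_rev.

Reversion followed by cleavage gives the same 5′ fragment as direct incision. Only direct incision leaves peptide on the downstream fragment, so confirm a slower product with a 3′ label.

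These concentrations rest on one adduct and sequence, so locate your own plateau.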